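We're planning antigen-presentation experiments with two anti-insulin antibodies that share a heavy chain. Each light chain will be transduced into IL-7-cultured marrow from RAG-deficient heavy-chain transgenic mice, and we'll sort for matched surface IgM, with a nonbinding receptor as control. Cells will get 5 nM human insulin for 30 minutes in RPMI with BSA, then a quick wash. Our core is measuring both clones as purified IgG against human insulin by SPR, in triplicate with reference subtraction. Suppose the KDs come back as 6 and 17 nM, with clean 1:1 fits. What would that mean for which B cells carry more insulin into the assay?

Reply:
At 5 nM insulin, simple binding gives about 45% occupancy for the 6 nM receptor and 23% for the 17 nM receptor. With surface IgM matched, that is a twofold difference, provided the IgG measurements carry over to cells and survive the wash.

Neither condition is secured by a clean fit. Survival through the wash depends on how fast insulin leaves the receptor on the cell, and you will have measured only a soluble antibody of another isotype. Is a gap of under threefold wide enough to trust across that change?

First principles can't answer this, since the binding sites are the same and insulin is essentially monomeric at 5 nM. What is known comes from a small amount of experimental evidence: SPR differences of this size can reverse when anti-insulin antibodies are expressed as surface IgM, with the apparently weaker clone loading more heavily and retaining antigen much longer. The reason has not been established, and it need not happen with your pair.

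There is thus a real risk that the 17 nM cells carry more, and I would assign no order from SPR. Measure bound insulin on the IgM-matched cells across a titration that includes your 5 nM pulse and wash, then time its loss in excess unlabelled competitor. Use that ranking to interpret presentation.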